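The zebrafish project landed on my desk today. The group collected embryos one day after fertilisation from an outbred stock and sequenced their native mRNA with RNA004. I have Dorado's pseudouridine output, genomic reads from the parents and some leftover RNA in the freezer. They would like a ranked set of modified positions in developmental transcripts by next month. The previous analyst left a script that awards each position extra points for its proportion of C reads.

Those extra points have to go. In outbred fish, they could reward polymorphisms, while true pseudouridines lose out because RNA004 often leaves them with very little mismatch. C reads will count neither as support nor as modified molecules.

I am missing a blank. I will use the frozen RNA to make cDNA and unmodified transcripts, then sequence and call them with the same model and thresholds. Until then, every result is provisional.

After masking parental variants, I need at least 20 reads per position that match the reference and receive a modified or canonical call. The ranking value is the modified share of those reads less the blank's false-positive rate for that centred 9-mer, with 20% as the minimum. I will mark sparse coverage, low-complexity stretches and putative modifications within five bases as uncertain. The high-confidence tier must wait for independent support from embryos of this stage.

Since results vary among labs, I cannot assume this carries over to every fish transcript. I will check the top contexts using matched modified and unmodified synthetic RNAs.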